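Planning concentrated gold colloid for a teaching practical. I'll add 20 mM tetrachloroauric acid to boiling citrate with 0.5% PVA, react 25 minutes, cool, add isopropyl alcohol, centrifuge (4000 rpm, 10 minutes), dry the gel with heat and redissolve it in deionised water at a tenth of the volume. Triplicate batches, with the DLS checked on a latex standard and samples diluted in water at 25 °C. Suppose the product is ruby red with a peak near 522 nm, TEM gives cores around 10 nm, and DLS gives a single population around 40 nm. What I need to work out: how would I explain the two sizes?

Let's draw a 10 nm gold core with a loose coat of PVA around it. TEM sees the dense gold and barely registers the dried polymer. DLS measures diffusion, so it sees the core, the swollen coat and the water that moves with them. Getting to 40 nm requires an effective layer of about 15 nm, which is plausible for the loops and tails of a fairly long PVA. DLS also weights larger particles heavily, so the real layer may be somewhat thinner.

Now suppose that explanation were wrong, even though the latex standard and all three batches looked fine. We would suspect precipitation and hot drying, which could make the same permanent aggregates every time. But gold cores that touch or nearly touch couple optically, broadening and shifting the band and turning the colloid purple or blue. Fusion would give larger cores in TEM. A ruby product at 522 nm with 10 nm cores argues strongly against either, and the abundant PVA should keep the cores apart during drying.

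What could the colour miss? We could have a few well-separated cores held together by polymer, particularly as heat can make PVA harder to redissolve. These would need to supply much of the scattering to explain the peak. We cannot strictly exclude them, but uncontrolled bridging would more likely give a broad distribution or a larger population, and we do not need it to account for 40 nm. Comparing diluted samples before precipitation and after redissolving would reveal any growth during the workup.

We can therefore tell the students that both sizes are right: about 10 nm is the gold core diameter, and about 40 nm is the hydrodynamic diameter of the core with its hydrated PVA coat. The difference suggests a layer of up to roughly 15 nm and is consistent with a well-redispersed colloid.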